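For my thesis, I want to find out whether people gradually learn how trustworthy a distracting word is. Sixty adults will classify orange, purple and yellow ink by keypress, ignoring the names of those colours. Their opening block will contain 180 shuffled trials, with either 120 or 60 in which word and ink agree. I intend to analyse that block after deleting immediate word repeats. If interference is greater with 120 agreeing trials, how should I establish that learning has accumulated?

Model whether each word required the same key when last seen, however long ago. In opening blocks of three-colour keypress Stroop tasks, this adjustment eliminates the interference difference. Handling immediate repeats leaves some, and adjusting for previous-trial congruency leaves about half. Findings vary across labs, so test yours.

Before deleting anything, code same-key trials +0.5 and others −0.5 within each person's block, omitting first appearances. Fit a multilevel congruency-by-block-type model of response times to identical trials, with and without that code. If the adjusted interaction is precisely near zero, report that recent word history can account for your effect.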